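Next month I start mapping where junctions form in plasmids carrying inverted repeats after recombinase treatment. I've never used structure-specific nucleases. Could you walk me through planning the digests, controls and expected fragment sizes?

I'd use T7 endonuclease I to cut the junction and a unique restriction site as your landmark. Inverted repeats can extrude cruciforms in supercoiled DNA without recombinase, so linearize first to remove that background.

Stop reactions with SDS and proteinase K, purify, and linearize without heat inactivation. Digest 200 ng in 20 µL with 1, 3 or 10 units for 15 minutes at 37 °C. Stop with EDTA, load directly on 1% agarose, and choose the lowest dose giving clear bands.

Include these controls:

- Unreacted plasmid, digested identically, shows background cutting.
- Reacted plasmid without nuclease reveals ordinary recombination products.
- Inactive recombinase tests dependence on catalysis.
- A supercoiled cruciform plasmid, such as pUC(AT), confirms nuclease activity.

In a 5 kb plasmid, cleavage 1.5 kb from the restriction site gives 1.5 and 3.5 kb fragments. That fits two positions, so repeat with another single cutter. A junction joining two separate repeats can give three or more fragments, so sketch both cleavage orientations beforehand. Two such plasmids joined at that site should give two-arm products of 5 kb, or 3 and 7 kb. Mark the single arms (1.5 and 3.5 kb) too. They can dominate with inverted repeat junctions made by hyperactive TelA telomere resolvase mutants, apparently because the nuclease cuts all four strands, though this may not extend to other recombinases.

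If junctions vanish on linearization, try the nuclease first, comparing carefully with unreacted plasmid. If background is high, RuvC is more selective, though sequence dependent. Agarose maps to roughly 100 bp, and primer extension on a denaturing gel can then pinpoint the cuts.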